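Equal succinate respiration in two groups of mitochondria is easily misread as equal capacity. If both first received α-ketoglutarate and malate, a real difference may be hidden, probably because the product oxaloacetate accumulates and restrains both. An effect assigned to the latest addition can depend on something formed in the vessel meanwhile.

Consider a bacterial case.

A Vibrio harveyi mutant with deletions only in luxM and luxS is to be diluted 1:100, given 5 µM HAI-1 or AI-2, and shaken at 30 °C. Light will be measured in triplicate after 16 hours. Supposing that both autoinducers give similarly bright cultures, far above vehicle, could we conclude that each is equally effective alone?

This vessel also has time to fill with a product. The counterpart of oxaloacetate is CAI-1, a third autoinducer that the mutant accumulates around stationary phase. It would conceal a difference by helping the weaker signal, so equal brightness cannot establish equal independent strength.

Conclude only that HAI-1 induces strongly in a 16-hour culture, probably with CAI-1's help. In mid-exponential cells its light can be a mere 0.1% of that from AI-2, even though it can double the response to 0.1–0.25 µM AI-2. Because published results disagree, check by adding a mid-exponential reading. Also give HAI-1 to a triple synthase mutant with and without a CAI-1 source. If the explanation holds, strong light should require that source.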